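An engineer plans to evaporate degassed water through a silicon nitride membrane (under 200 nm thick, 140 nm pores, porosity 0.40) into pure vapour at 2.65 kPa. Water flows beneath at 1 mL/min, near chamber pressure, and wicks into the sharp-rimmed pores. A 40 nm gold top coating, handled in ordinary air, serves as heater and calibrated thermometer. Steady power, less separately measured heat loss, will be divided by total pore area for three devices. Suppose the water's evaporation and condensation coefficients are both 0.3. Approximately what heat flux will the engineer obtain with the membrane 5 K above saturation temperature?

I first need the driving pressure. Water saturates at about 22 °C at 2.65 kPa, and at 27 °C its vapour pressure is about 3.57 kPa, giving a difference of 0.92 kPa. With no air to diffuse through, interfacial kinetics should control the rate. Dividing by the square root of 2πRT, about 930 m/s, gives roughly 1 kg/m²/s. The Schrage factor for a coefficient of 0.3 is 0.35, and the latent heat is 2.44 MJ/kg, so I get roughly 85 W/cm², or slightly less with a fuller kinetic treatment.

Could water spread over the gold and enlarge the evaporating area? Complete coverage would multiply it by 2.5, which would matter. But gold handled in air picks up organic material and wets only partially, sharp rims pin the menisci, and liquid near chamber pressure has almost nothing pushing it out. Capillary pressures in these pores are on the megapascal scale, so even a kilopascal of imbalance leaves the menisci practically flat. An adsorbed molecular film could carry too little water to contribute much. Pore area is therefore the right denominator.

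I also wonder whether the menisci are colder than the thermometer. Conducting this flux through roughly 70 nm of water costs about 0.1 K, only 2% of the superheat. Heat carried off by the flow beneath belongs to the separately measured loss.

I expect the engineer to obtain roughly 80 to 85 W/cm² of pore area, equivalent to about 33 W/cm² of porous membrane.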